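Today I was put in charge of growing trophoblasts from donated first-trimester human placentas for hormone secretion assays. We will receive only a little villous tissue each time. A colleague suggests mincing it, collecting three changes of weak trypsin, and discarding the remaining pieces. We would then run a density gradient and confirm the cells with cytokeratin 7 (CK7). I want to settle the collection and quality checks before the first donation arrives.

I should carry the first sample through eight rounds and assess each before choosing what to keep. With mild trypsin, early rhesus villi can give up most of their useful trophoblasts after round three, and the feared stromal contamination need not show up in the cultures. Human villi may behave differently, but discarding the pieces would prevent me from finding out.

At 37 °C, I will use two stationary 10-minute rounds, at 0.1% and then 0.2% trypsin, followed by six agitated 30-minute rounds at 0.2%. Every supernatant gets serum to 10%, filtration, its own 30%/65% Percoll gradient and its own collagen-coated well.

A day later I will co-stain for CK7, vimentin and nuclei. Early fractions can be full of cells bearing both markers, which our proposed check would accept. I will therefore subtract those from the CK7 count and divide by all nuclei.

Rounds qualify if they reach 90% with good yield, attachment and recovery from freezing. Future digestions will end where yield drops or vimentin-only cells begin to climb.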